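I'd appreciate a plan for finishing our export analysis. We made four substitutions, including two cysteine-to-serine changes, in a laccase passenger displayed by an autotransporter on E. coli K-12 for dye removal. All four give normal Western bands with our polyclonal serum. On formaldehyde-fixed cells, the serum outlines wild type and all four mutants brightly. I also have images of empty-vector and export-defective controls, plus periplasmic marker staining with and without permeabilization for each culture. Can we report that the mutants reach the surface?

Confirm from your control images that the stained cells were intact, and then score the four mutants as exported. Specific staining of intact cells is good evidence that a passenger is outside.

Extra tests become necessary when a mutant blots normally but fails to stain. In that situation, a substitution may have changed the fold and hidden the serum's epitopes on a passenger that was exported perfectly well. All your mutants stain brightly, including the cysteine replacements, so the serum plainly has epitopes to bind. You can follow the ordinary analysis.

1. Inspect the periplasmic marker images for each culture. The marker should stain after permeabilization and remain dark without it. This establishes that the marker antibody works and that fixation did not let antibodies through the outer membrane.
2. Check that the empty-vector and export-defective cells show only background with the passenger serum. The first tests specificity, and the second tests whether internal passenger contributes signal. If either check or the marker check fails, correct the staining conditions and repeat.
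3. Compare mutants with wild type in the same strain, using matching induction, fixation, antibody dilution and exposure. Select cells in the transmitted-light image so that you don't favor the brightest ones.
4. Set a threshold from the negative controls, and record the fraction of positive cells and their background-subtracted fluorescence. Repeat with independent cultures.
5. Present the images beside the Westerns, which document expression and protein size, and state that all four passengers were detected on the surface of intact cells.

Avoid translating modest brightness differences into export efficiencies, because fluorescence reflects antibody binding as well as protein amount. Whether the enzymes still remove dye is a matter for your activity assay. For the question you asked, there is no need to add protease shaving or build tagged constructs.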